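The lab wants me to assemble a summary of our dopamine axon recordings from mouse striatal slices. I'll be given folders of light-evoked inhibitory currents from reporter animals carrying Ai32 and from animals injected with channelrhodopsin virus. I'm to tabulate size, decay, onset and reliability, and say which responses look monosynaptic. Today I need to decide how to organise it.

I'll sort by expression route before anything else. Ai32 gives later onsets than virus for these currents, so a grand mean would partly measure which mice we happened to use. I suspect lower opsin levels, but altered excitability or release remains a candidate.

Within each route, I'll group recordings with matching light, temperature and drugs. Then I'll read the flash-to-current interval from individual sweeps and give every cell two entries: the mean for latency and the standard deviation for jitter. In dorsal striatum I expect low jitter in both groups. That won't make their latencies interchangeable, because shifting every sweep equally leaves the spread unchanged.

For the monosynaptic column, each group needs a known direct connection recorded the same way. If one is missing, I'll request those recordings. Similar latency and tight timing will earn “supports direct,” which is as far as timing goes. Late, variable responses with failures get flagged as possibly marginal or polysynaptic.

Size and decay are similar across routes, so they can share columns. Onset gets one column for Ai32 and another for virus.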